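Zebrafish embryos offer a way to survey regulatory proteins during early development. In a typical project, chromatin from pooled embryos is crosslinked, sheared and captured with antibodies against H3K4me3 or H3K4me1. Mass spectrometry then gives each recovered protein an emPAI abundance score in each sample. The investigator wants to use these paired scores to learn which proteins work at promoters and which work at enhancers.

These scores arise from marks on all the fragments a protein occupies. Polycomb proteins extend around repressed promoters, where both marks can be similarly sparse, so choosing the higher score can mislead. Expect near ties, with PRC2 leaning falsely toward enhancers. Record each H3K4me3/H3K4me1 ratio, but flag every PRC1 and PRC2 ortholog as unreliable regardless of its value. Read their enhancer calls as possible binding around repressed promoters. Because the evidence comes only from mouse stem cells, check both marks across whole bound regions and their flanks using embryo ChIP-seq.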